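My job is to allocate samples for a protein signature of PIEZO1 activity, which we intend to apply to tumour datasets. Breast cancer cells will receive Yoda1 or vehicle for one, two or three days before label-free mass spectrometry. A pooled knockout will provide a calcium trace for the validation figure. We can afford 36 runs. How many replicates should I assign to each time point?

Before dividing 36 by six conditions, I should ask what makes this a signature of the channel. Its credentials would come from one rapid readout, then be extended to hundreds of slow ones. A drug present for days may move some of those independently of its target. Extra replicates would only make such proteins look more convincing, and we could end up scoring tumours on changes unrelated to PIEZO1.

Some labs see Yoda1's long-term effects vanish without the channel. Yet protein changes at 24 to 72 hours can also be just partly reversed, despite complete calcium loss. I have to establish dependence protein by protein.

That means three independent replicates, covering two genotypes, two treatments and three times, which fills all 36 runs. I'll choose the dose from pilot blots, process knockout and scrambled cells together, and verify calcium loss at each passage.

For every protein and time, I'll fit the genotype-by-treatment interaction, matched by experiment, and divide the knockout's log response by the control's. That ratio is unstable for weak responses, so only strong responders with convincingly low ratios enter the signature, pending siRNA confirmation. Proteins that keep responding will be listed as unresolved until validated null clones show whether they are off-target.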